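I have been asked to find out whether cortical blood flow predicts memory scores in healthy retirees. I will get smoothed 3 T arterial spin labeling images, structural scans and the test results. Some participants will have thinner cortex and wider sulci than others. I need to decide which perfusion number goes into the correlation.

Wider sulci mean more cerebrospinal fluid (CSF), whose signal a gray-and-white regression credits to tissue. Modeling it shifts cortical estimates about 10%, downward beside sulci. I'll fit each difference image by least squares over 5 × 5 in-plane kernels, using registered fractions p: ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF. Perfusion comes from mGM, while mCSF peaks too early to represent exchange. I'll repeat the correlation without CSF. If my conclusion holds, I'll report the three-compartment result. Otherwise I'll keep the term, check segmentation, match the maps' blur, and present both.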